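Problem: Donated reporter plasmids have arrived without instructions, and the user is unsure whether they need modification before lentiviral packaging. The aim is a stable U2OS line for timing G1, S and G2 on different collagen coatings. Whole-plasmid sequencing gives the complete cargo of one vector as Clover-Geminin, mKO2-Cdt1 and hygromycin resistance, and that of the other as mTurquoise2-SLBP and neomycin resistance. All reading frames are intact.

The usual approach is to package reporter plasmids as supplied, which can go wrong when the SLBP vector also carries H1-Maroon1, as it does in the original FUCCI-4 set. Limited evidence indicates that stable lentiviral expression of that histone fusion can hold back U2OS proliferation and so distort phase timing. Here, however, the sequenced cargo contains no histone fusion. There is nothing to delete, and the three reporters present cover G1, S and G2.

Go ahead with both plasmids unchanged. Package them separately, transduce with both, and select for four to seven days. Start near 200 µg/mL G418 and 150 µg/mL hygromycin, adjusted to your kill curves.

Sort an asynchronous culture in the normal way, at least 48 hours after passage. Follow the cycling trajectory, leaving out Geminin-low cells at the extreme of both Cdt1 and SLBP, which have often stopped cycling. Freeze early stocks, and complete the routine checks of parental growth, DNA content and a full-length pilot movie before comparing the coatings.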